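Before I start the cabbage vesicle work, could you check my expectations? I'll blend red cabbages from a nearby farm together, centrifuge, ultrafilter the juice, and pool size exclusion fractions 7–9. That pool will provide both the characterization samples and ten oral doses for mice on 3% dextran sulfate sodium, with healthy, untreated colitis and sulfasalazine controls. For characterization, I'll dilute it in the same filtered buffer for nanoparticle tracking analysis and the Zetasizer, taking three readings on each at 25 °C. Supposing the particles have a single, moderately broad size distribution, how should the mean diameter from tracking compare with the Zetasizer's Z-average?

Both instruments infer hydrodynamic diameter from diffusion, but they weight particles differently. Tracking sizes them individually and gives an approximately number-weighted mean. The Z-average is intensity-weighted, and larger vesicles scatter disproportionately more light.

Growing conditions could change the vesicles between harvests, but both instruments will sample one pool, so that cannot affect this comparison. The same pool also supplies your mice.

Red cabbage anthocyanins could absorb laser light, but size exclusion should leave most free pigment in later fractions, and dilution reduces it further. Blending and ultrafiltration could create fragments or aggregates, which matter because a few large particles inflate the Z-average. Your assumed single, moderately broad distribution argues against a substantial aggregate population, and the shared buffer and temperature keep viscosity and osmotic conditions matched.

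Expect the tracking mean to be somewhat smaller than the Z-average, with the Z-average higher by roughly 10–40% depending on the distribution's width. For illustration, 120 nm by tracking might accompany 130–170 nm on the Zetasizer. Tracking can miss the smallest, dimmest vesicles, which narrows the gap. Report both values with the polydispersity index, since a difference in this direction is normal.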